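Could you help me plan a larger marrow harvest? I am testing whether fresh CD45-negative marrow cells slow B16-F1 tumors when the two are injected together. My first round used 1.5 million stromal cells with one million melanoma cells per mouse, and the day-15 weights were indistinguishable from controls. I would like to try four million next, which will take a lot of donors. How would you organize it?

I would plan your next round around 100,000 stromal cells per mouse and drop the four million. These cells can inhibit less as you add more. One per ten tumor cells may give obvious suppression, while one per one gives little and two per one gives none. Your ratio of 1.5 sits where a real effect could be hidden.

Keep the million melanoma cells and your present isolation. Set up tumor alone, tumor plus 100,000 stromal cells, and tumor plus 100,000 CD45-positive cells saved from the depletion, which tests specificity. Use about twelve mice per group and collect tumors at roughly two weeks. As donors permit, add groups with one million and two million stromal cells to map the curve. A 30,000-cell group costs little marrow and checks whether lower is better still.

Don't scale up if you later find few donor cells in the tumors. They can be scarce within days and still affect final weight, probably by acting early.

Labs have had mixed results with marrow stroma, so verify whichever dose works in a second experiment before you build on it.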